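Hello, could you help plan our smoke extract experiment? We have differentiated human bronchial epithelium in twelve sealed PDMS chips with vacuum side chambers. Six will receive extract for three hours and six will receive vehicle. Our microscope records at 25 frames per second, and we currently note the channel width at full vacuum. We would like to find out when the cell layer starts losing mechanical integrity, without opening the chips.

I would build the experiment around the return movement after the vacuum is cut. Width at full vacuum depends so heavily on PDMS that it could miss complete cell loss. An epithelium can nevertheless drag on the return, turning a recoil of about two-thirds of a second into about one second in a mature gut chip. That effect is inconsistent between laboratories, and airway tissue needs its own calibration.

**Start with a pilot.** Establish that plateau strain rises linearly with pressure. Then measure two healthy chips as described below, before and after removing their cells. Do this even if published monolayer properties predict a negligible effect, since such estimates can be far too low. If the readings coincide, look into differentiation and sluggish venting before committing the rest.

**Record each release.** Bring the chip to a steady stretch near 10%, vent suddenly and film for at least five seconds. Your frame rate is sufficient. Make sure vertical membrane movement does not blur the edges.

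**Extract the time constant.** Express width as fractional change from rest. Leave out any instantaneous step, fit ε(t) = ε_rest + A·exp(−t/τ_c), and check that the residuals show no trend. This gives the retardation time, the appropriate constant when pressure is what you control.

**Run the exposure.** Collect several releases per chip before dosing and every half hour afterward. Vehicle chips should stay constant for all three hours.

**Obtain each baseline.** Image junctions with a live marker, or reserve chips for staining. Give the others about an hour in trypsin, check that no cells remain and repeat the recording. Leave every tube and valve in place, because their lag is part of the reading.

**Interpret the curves.** Plot τ_c minus the stripped value over time. Onset is the first sustained decline beyond release and chip variability, supported by junction changes. Present it as an integrity index for the assembly, since it provides no Young's modulus.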